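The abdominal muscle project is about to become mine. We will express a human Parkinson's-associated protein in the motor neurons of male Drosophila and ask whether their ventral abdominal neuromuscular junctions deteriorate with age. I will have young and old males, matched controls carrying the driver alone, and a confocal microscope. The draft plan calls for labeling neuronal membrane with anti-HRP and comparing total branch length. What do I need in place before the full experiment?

A length measurement comes from following stained membrane, and anti-HRP stains boutons, the terminal swellings, even when they have no detectable synaptic markers. On the dorsal longitudinal flight muscles of females from several flight-impaired mutant lines, length holds or climbs with age while the marker-positive share of boutons sinks. I cannot assume that for male abdomens, but if it applies, I could call declining junctions normal. So I will pilot both readouts.

1. I will take at least four males per genotype at each of two ages, starting with days 3 and 21 at 29°C and adjusting if survival requires it.
2. I will co-stain with anti-HRP and an antibody to presynaptic Synapsin (3C11, 1:25), starting from 48 hours in primary antibodies at 4°C.
3. I will image the same muscle in every fly, through the whole junction, at fixed settings.
4. On coded images, I will trace length and pick boutons using only anti-HRP. Picking them by Synapsin would discard the very ones I need.
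5. I will first try a threshold set from young controls, calculate 100 × positive boutons / all boutons per male, and compare age changes between genotypes. I will assess motor function separately.

If Synapsin alone falls beyond controls, markers become primary and I add postsynaptic dPak (antibody at 1:2,000). If both readouts do, length is usable. If only length changes, I keep tracing and check dPak. Equal changes in controls point to aging, background or staining. If neither changes but movement fails, I examine dPak, muscle and physiology.

My benchmate asks, "Does anyone know why those flight nerves get longer while losing their markers?" The reason for the growth is unsettled. The marker loss probably reflects deteriorating synapses, though old mutant tissue might simply stain badly. Neither explanation makes length proof of health, so I will run the two-stain pilot first.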